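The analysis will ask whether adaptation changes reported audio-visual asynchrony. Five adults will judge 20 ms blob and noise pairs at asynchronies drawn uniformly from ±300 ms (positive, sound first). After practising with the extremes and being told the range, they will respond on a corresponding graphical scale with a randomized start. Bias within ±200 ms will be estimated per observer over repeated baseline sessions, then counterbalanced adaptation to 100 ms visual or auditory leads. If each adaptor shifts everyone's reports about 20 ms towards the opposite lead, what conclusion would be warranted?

Let's follow one asynchrony from the computer to the final number. First it becomes light and sound, where equipment delays could add an offset. That offset would have to change by 20 ms with the adaptor, and in opposite directions, to mimic our result. A fixed delay cancels against baseline.

Next the perceived interval becomes a position on the scale. Observers may compress their answers towards the middle, but we sample symmetrically, analyse away from the ends and randomize the starting point. Compression could alter the size of the shift, but it would hardly create one that reverses with the adaptor.

Between perception and response, observers could also move their internal standard for simultaneity. That could contribute much of the 20 ms, so we cannot locate the change in sensory processing. However, our question concerns reported asynchrony, which changes either way.

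We can therefore conclude that adaptation produces a repulsive aftereffect in these five observers. Visual-lead adaptation moves reports about 20 ms towards sound first, and auditory-lead adaptation moves them about 20 ms towards vision first. The conditions differ by about 40 ms, with each shift about a fifth of the adapting offset, averaged over the ±200 ms window.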